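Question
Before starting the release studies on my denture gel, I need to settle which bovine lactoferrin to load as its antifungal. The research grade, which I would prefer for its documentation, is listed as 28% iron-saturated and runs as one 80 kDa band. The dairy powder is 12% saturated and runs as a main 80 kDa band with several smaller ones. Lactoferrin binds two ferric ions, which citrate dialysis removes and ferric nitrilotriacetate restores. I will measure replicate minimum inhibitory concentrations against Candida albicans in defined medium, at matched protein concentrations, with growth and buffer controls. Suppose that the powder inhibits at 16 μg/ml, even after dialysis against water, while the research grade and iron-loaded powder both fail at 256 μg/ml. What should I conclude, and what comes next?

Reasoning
The tempting reading is that the powder works because it has more room for iron, so start with the arithmetic. Its sites are 88% empty against 72%, a difference of only 1.2-fold, whereas potency differs more than sixteenfold. At 256 μg/ml, the research grade fails with about thirteen times as many empty sites as the effective dose of powder. Simple binding capacity cannot explain that.

That points towards the smaller bands, which could be other milk proteins or lactoferrin fragments, some of which I know to be potent antifungals. Dialysis against water argues against salts and small preservatives, but would retain these larger species.

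Does the inactive iron-loaded powder exclude them? It does not, because ferric nitrilotriacetate treats the whole mixture. It could alter or precipitate an active fragment, and any carried-over iron could feed or protect the yeast however the powder acts.

Yet iron cannot be dropped either, because lactoferrin brings iron in as well as binding it. Your highest dose of research grade adds about 1.8 μM. At equilibrium, free iron follows the ratio of filled to empty sites, which is nearly three times higher in that grade and does not fall as you add more protein. A growth threshold could lie between the two products.

So you can conclude that the powder is active and that the loading treatment abolishes this, but not that intact lactoferrin is responsible. I lean towards a minor component, with only moderate confidence.

The deciding experiment is to remove iron from the material you would prefer to use. Dialyse both products against citrate, then thoroughly against the same buffer, since residual citrate itself binds iron. Confirm that they reach similarly low saturation, and repeat the inhibition assay beside the untreated materials. If the research grade now approaches 16 μg/ml, use it in that depleted form. If it still fails while the powder works, choose the powder and size-fractionate it to find what your release assay must track. Hold the release studies until you have that comparison.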